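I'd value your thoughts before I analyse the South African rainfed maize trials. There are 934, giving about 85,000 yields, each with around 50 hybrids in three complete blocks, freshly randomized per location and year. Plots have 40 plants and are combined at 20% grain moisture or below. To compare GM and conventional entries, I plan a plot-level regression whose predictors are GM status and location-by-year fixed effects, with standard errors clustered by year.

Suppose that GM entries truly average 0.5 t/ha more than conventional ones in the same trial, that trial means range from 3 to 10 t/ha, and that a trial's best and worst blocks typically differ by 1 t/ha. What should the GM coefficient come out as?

The GM advantage begins as extra grain in a plot and must survive field variation, harvest and regression to reach the coefficient.

In the field, blocks differ by twice the effect sought, and the model omits them. However, every hybrid appears in every block, so GM and conventional entries share good and poor ground equally. Block differences remain in the residual without biasing the comparison. Bias would require substantial plot losses related to both block and GM status, and nothing suggests that.

At harvest, some grain stays in the field and some of the recorded weight is water. Shared combine losses of a few percent would remove only about 0.01 to 0.02 t/ha from the advantage. If yields were not standardised for moisture, a consistent one-point difference between types would shift it by roughly 0.08 t/ha at a yield of 6.5 t/ha. Routine moisture correction removes this, and several points would be needed to overturn the result.

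In the regression, location-by-year effects absorb the spread from 3 to 10 t/ha, even if GM entries are commoner in later or better trials. Trials containing only one type contribute nothing to the coefficient, leaving a weighted average of the differences within mixed trials.

The coefficient should therefore come out close to +0.5 t/ha. Adding block effects would leave it unchanged with complete data. It measures the advantage of GM entries as whole hybrids, including their genetic backgrounds.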